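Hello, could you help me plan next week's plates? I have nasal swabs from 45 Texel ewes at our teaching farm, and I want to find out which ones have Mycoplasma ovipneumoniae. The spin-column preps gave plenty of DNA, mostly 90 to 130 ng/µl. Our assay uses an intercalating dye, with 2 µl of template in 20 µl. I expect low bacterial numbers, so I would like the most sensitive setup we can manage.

Give each ewe two wells, one neat and one at 1:10, and call either positive if the melt peak matches. Your high yields probably reflect host material, and such preps can block amplification despite the column. Dilution could uncover several times more infected ewes. The evidence is narrow, so see which well detects more, and stay with neat if dilution rescues nobody and adds about 3.3 cycles. Also arrange nasopharyngeal swabbing, which provides more target and less inhibitory background. Your present swabs could miss most carriers however you dilute them.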